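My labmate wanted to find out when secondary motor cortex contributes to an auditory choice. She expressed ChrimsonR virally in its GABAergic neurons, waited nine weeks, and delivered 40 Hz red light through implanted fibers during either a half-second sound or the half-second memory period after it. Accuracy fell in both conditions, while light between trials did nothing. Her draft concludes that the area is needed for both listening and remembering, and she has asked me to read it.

Reaching for 40 Hz is what most people would do, since it is familiar from channelrhodopsin-2 and seems to fit channel and synaptic decay. With ChrimsonR, however, cortical suppression can far outlast those decays. Her sound-period train may have silenced part of the memory period, so one effect could explain both deficits. The intertrial control cannot exclude that, and fading the light is no assured remedy.

She should repeat the comparison at the slowest rate that silences. This may be 10 Hz with 2 ms, 2 mW pulses, although that figure has had little testing.

To check, she needs optrode recordings from awake mice with matching expression time. About 20 half-second trains each at 5, 10, 20 and 40 Hz will do, with 4 s before and several seconds after each. In suppressed units, one minus the ratio of train to baseline firing should approach one, with no escape between pulses. Firing should recover very early in the memory period, and she should inspect rebound too. Other regions need their own checks, starting from 20 Hz for superior colliculus.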